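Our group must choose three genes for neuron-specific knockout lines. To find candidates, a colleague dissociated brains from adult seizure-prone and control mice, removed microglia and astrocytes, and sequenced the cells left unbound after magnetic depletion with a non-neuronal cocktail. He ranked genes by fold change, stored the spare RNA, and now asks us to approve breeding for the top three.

Hold the breeding until he compares Pecam1, Cldn5 and Olig2 with Map2 in every sample. This cocktail gives at least 90% purity in some laboratories but leaves endothelium or oligodendrocytes in others, so his candidates could belong to cells the knockouts would never affect. If endothelium persists, he should isolate again, combining about 10 µL of CD31 MicroBeads with the anti-biotin beads. For oligodendrocytes, he can try prior anti-O4 depletion. Neither fix is assured, so he should retest markers, measure yield, and use low-input libraries throughout if RNA is scarce before reranking.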